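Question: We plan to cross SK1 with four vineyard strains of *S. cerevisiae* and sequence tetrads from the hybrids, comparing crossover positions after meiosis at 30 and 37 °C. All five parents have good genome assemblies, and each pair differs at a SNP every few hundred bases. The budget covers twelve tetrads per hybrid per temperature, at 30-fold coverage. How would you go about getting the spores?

Best answer: Most people would first ask whether you can locate the crossovers, but that SNP density is ample.

The less obvious issue is that you need several genotypes to complete a process close to where it breaks down. Passing or failing such a test looks like a property of the genotype, yet the threshold can also move with the culture conditions.

For you the test is sporulation at 37 °C. With an unfavourable method, you could discard usable hybrids and mistakenly credit their vineyard parents with dominant heat sensitivity.

For SK1 itself, the unfavourable method is shaken liquid acetate. It almost fails at 37 °C, while acetate plates give around 90% sporulation, a gap that remains unexplained. Most other pure backgrounds that have been tried fail even on plates, but SK1 hybrids usually sporulate. That makes plates your best prospect, though each new hybrid needs a pilot with both methods.

Start three colonies of each in 5 mL YPD overnight at 30 °C. Pellet gently, resuspend in 450 µL water, and spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). After ten days, make two counts of at least 200 cells and judge by four-spored asci. Dissect about 24 tetrads per condition to check viability before ordering libraries. Match the method at 30 and 37 °C, and consider a lower temperature only if the plates also fail.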